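A falling particle count in a stirred flask of RNA-loaded magnetic beads looks like a loss of beads. In pure water, however, they clump within minutes, probably bridged by RNA, and each clump registers as one large particle. In general, a count of objects changes with how they are bundled, whereas the amount of material does not.

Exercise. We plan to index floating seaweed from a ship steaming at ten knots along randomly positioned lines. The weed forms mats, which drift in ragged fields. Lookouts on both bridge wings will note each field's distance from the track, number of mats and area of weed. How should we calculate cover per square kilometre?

Solution. Mats correspond to beads, fields to clumps, and weed area to bead mass. Here, though, the bundling is done by eye, so it may change with range. Lookouts might report a nearby field in pieces and a remote one whole. That would imitate poor detection of small, far fields, and correcting for it would exaggerate cover.

Test this possibility before fitting a detection curve. Add up mats and weed area, our measure of biomass, within equal-width distance bands, and plot both. If they stay level while fields become fewer and larger, treat the level range as a strip transect. Cover is then weed area inside it divided by 2wL, for half-width w and track length L. If the totals also fall, narrow the strip or model the detection of individual mats.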